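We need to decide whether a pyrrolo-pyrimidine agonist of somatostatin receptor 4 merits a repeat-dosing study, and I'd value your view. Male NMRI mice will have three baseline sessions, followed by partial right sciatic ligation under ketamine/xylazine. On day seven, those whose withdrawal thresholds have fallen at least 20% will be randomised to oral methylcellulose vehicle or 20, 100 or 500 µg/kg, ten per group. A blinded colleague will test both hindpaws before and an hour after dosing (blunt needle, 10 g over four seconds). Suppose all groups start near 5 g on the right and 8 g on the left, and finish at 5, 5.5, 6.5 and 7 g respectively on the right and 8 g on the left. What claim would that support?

Let's start with the deficit: the injured paw withdraws at 5 g and the other at 8 g, leaving 3 g to recover. The three doses restore 0.5, 1.5 and 2 g, or about 17%, 50% and 67%.

Could we be seeing sedation or motor slowing? The force rises at 2.5 g per second, so the top dose would need to delay withdrawal by 0.8 seconds. A general delay that large should also push the left paw towards the 10 g limit. It stays at 8 g despite having room to rise, so sedation is an unlikely explanation.

Could selecting mice with low thresholds produce a rebound on retesting? That would affect the randomised vehicle group too, and it stays at 5 g.

Provided the scatter supports these differences, we can claim that a single oral dose reduces mechanical hypersensitivity dose-dependently in nerve-injured male mice, reversing about two-thirds of the deficit at 500 µg/kg after one hour without altering the uninjured paw's threshold. That merits a repeat-dosing study, sensibly at 100 and 500 µg/kg. Duration, tolerance and dependence on somatostatin receptor 4 remain to be established.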